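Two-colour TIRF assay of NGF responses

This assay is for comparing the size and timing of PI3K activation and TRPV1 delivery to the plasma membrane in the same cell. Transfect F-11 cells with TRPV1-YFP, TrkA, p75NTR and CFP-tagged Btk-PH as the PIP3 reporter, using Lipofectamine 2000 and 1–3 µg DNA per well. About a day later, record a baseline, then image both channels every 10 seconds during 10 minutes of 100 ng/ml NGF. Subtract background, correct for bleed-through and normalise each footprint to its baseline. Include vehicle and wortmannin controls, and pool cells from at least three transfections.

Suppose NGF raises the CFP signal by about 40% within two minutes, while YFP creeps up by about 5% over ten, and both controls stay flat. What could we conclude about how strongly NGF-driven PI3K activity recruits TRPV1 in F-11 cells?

The CFP rise indicates prompt PIP3 production, and its loss with wortmannin supports PI3K dependence. However, Btk-PH reports PIP3 by binding its headgroup tightly and selectively, competing with the endogenous effectors that drive trafficking. This matters if the probe is abundant relative to the lipid. That is likely here, because PIP3 is scarce even after stimulation and transient transfection can produce roughly micromolar probe concentrations. A strong CFP response could thus accompany suppressed TRPV1 delivery.

Every imaged cell carries the probe, so neither vehicle nor wortmannin would expose this interference. Repeat the YFP measurement with CFP alone replacing the reporter, and with a non-binding Btk-PH mutant such as R28C. A larger response in those cells would indicate suppression. For simultaneous imaging, use minimal expression or another reporter, such as Akt-PH, after confirming that it preserves trafficking.

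We could conclude that NGF activates PI3K, but not that PI3K recruits TRPV1 weakly or slowly. The 5% rise may substantially underestimate normal delivery, whose size must come from cells without the probe.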